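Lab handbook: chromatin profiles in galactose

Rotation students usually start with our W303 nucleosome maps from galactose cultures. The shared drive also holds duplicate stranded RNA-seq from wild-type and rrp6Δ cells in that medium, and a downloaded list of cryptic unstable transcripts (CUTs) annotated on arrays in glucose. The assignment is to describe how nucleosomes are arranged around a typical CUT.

1. Establish which entries behave as CUTs here before averaging anything. The class is defined by accumulation without Rrp6, and stable transcripts on the list can contribute their own 3′ nucleosome dip.

2. Scale the galactose RNA coverage to ten million mapped reads, average the duplicates, and take (rrp6Δ + 1)/(wild type + 1) per base. Accept entries that stay around twofold or higher, since isolated spikes may be noise.

3. Inspect coverage among the remainder. A well-expressed, unresponsive entry is a doubtful CUT, whereas a faint one is undecided because its response could be missed.

4. Draw separate occupancy curves for accepted entries, the remainder and the whole list, using unscaled 500 bp windows at both ends. Add mRNAs and stable noncoding RNAs as references. This step matters most, because it reveals which entries supply each feature.

5. Base your description on accepted entries, and vary the cutoff to check that it holds. A dip found mainly in the remainder should not be credited to CUTs.

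6. Word a flat result as "no well-defined 3′ depleted region", because scattered termination can hide depletion.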